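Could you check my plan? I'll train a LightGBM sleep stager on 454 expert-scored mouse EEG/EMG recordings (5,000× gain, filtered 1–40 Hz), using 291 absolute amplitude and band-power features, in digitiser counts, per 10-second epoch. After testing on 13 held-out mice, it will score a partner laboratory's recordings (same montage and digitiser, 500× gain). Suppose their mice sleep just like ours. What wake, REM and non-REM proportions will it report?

The detail that decides this is the gain. Your features are absolute values in digitiser counts, and the partner amplifies ten times less. Identical physiology will therefore give amplitudes one tenth of yours and band powers one hundredth. A model can often tolerate small differences between laboratories, but this shift exceeds the usual few-fold difference in EEG amplitude between sleep stages. Your 13 held-out mice share the training gain, so they can score very well without revealing it.

LightGBM compares each feature with fixed thresholds learned in training. Most of the partner's values will fall below most of those thresholds, sending nearly every epoch down the same low-signal branches. Non-REM is recognised mainly by large, delta-rich EEG, which will now seem absent. Wake is recognised largely by high EMG, which will mostly look like atonia. A small EEG with very quiet muscle most resembles REM, so that is the likeliest dominant label. Wake could win instead if the trees lean heavily on low EEG power, or if flat, artefactual epochs were scored as wake in training.

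You can preview the outcome by dividing your held-out raw signals by ten, recomputing the features and scoring them. To fix it, convert both laboratories' signals to microvolts before training, or multiply the partner's raw signals by ten before extracting features. Then compare against a few expert-scored partner recordings, which will also show whether their weaker EMG is adequately resolved by the digitiser.

As planned, it will not report the true proportions, which over 24 hours would be roughly 50% wake, 43% non-REM and 7% REM. Expect non-REM to fall to nearly zero and most epochs to collapse into one class, probably REM, with the exact split between REM and wake depending on the fitted trees.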